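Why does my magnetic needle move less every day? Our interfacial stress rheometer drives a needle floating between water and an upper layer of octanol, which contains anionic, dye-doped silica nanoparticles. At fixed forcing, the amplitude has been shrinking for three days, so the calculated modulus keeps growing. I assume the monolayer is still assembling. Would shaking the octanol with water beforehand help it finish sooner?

Such curves can arise when octanol absorbs water and the particles clump, sinking onto an interface that repels them. The needle then drags through sediment, so wetting the oil beforehand may make matters worse.

Support for this explanation is limited, so test it. Leave dry, partly wet and saturated dispersions, plus a dry one over water, for three days, matching your channel's material and oil depth. Monitor cloudiness and supernatant concentration. If water accelerates losses, use dried oil and only readings preceding appreciable deposition. Assess adsorption separately by comparing pendant drop tension with particle-free oil.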